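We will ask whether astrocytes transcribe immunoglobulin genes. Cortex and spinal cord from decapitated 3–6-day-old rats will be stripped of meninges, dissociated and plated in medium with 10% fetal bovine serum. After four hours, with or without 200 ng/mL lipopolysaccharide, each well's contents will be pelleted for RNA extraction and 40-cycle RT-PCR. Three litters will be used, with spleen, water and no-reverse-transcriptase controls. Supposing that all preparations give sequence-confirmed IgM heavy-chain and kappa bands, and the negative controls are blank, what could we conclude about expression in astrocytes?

The thing to work out is which cells end up in your pellet. Dissociated cortex and spinal cord contain neurons, several kinds of glia, progenitors and vascular cells. Decapitation leaves blood in the small vessels, and stripping the meninges doesn't remove it. Four hours in serum provides essentially no selection for astrocytes, and pelleting each well's contents keeps the floating cells too. Any B cells that went in will still be there.

Would there be enough to matter? As a rough estimate, 100 mg of unperfused tissue holds a microlitre or so of blood, which could supply tens to hundreds of B cells even in a young pup. Neonatal marrow is also a rich source of B-lineage cells, and some could be released when you open the skull and vertebrae. Each B cell carries many IgM and kappa transcripts, and 40 cycles can detect a handful of templates, so a few cells per well could give both bands. I would expect that level of carryover in every litter.

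Your controls can't reveal this. The blanks exclude reagent contamination and genomic DNA, and spleen shows that the assay works, but B-cell RNA would pass those checks and give authentic sequences. A stronger band with lipopolysaccharide wouldn't help either, because B cells respond to it too.

You could therefore conclude that the mixed preparations contain immunoglobulin transcripts, most probably from carried-over B-lineage cells, but nothing about expression in astrocytes. To address that, perfuse the pups, sort GLAST-positive, CD45-negative cells, and test for Cd79a, Cd19 and Ptprc at the same sensitivity, using spiked-in B cells to establish the detection limit. Then use in situ hybridisation to see whether the IgM and kappa transcripts lie within Aldh1l1-positive or GFAP-positive cells that lack B-cell markers.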